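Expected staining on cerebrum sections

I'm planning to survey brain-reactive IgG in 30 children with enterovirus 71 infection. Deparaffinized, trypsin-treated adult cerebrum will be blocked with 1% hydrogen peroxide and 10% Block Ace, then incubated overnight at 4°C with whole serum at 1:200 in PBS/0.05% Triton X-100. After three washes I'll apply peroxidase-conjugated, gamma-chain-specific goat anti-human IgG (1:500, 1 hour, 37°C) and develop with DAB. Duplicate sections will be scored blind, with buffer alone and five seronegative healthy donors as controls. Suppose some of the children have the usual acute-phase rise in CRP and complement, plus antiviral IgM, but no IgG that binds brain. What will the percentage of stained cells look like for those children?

The brown deposit reports peroxidase activity, so I need to ask what could leave peroxidase on a cell when there is no brain-binding IgG. The intended route runs through an antibody that recognises the human gamma chain.

Could the rest of the serum supply another route? CRP can bind exposed nuclear material and damaged membranes, and complement or IgM might also stick, but a gamma-specific conjugate doesn't recognise them. They would need to recruit appreciable IgG or bind the goat reagent after a 1:200 dilution and three washes. IgM with rheumatoid factor activity could conceivably bridge them, but it would first have to be anchored in the section, and ordinary antiviral IgM gives me little reason to expect that. Any peroxidase-like activity from serum should largely wash away. None of this is likely to turn a substantial fraction of neurons or glia brown.

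I also wonder about IgG that is there regardless of specificity. The diluted serum contains roughly 50 micrograms per millilitre, which may give a faint haze, but healthy donor serum contains a similar amount, and paraffin processing largely disables Fc receptors. The brain itself may contain IgG in vessels and in some cells that took it up around death. That IgG, along with any unquenched red-cell peroxidase, would show in the buffer-only sections as well. These sources set the baseline without selectively raising the children's scores.

I therefore expect those children to have a low percentage of stained cells, close to zero if the tissue background is clean and otherwise about the same as the healthy donors. Raised CRP, complement and antiviral IgM should not make them look positive. Cellular staining clearly above those controls in other children can reasonably be read as IgG binding to brain, although that alone wouldn't show that the same antibodies recognise the virus.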